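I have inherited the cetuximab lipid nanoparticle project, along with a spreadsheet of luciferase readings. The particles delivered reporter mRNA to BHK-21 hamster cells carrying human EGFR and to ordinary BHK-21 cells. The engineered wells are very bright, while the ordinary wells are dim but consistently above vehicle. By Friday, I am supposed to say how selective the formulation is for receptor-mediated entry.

Most people would divide the engineered signal by the parental signal and call that selectivity. That assumes my hamster cells have nothing for cetuximab to bind. It misses mouse EGFR, but probably recognizes the hamster version. Even a contribution of around a hundredth of the engineered signal could dominate my denominator and make selectivity look many times worse.

I will therefore run vehicle, particles, and particles plus free cetuximab on both lines. The competitor goes in an hour early and stays, starting near 80 µg/mL and titrated until inhibition levels off. After normalizing and subtracting each line's blank, I will have unblocked U and blocked B. Receptor-dependent delivery is U − B, and the engineered line's own B belongs in my denominator.

If the parental signal also drops reproducibly, and an isotype antibody has no effect, I will suspect hamster EGFR. The evidence for that route is thin, and lipid particles may have more nonspecific uptake. Staining the parental cells would support it, but I would need a knockdown or knockout to be sure.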